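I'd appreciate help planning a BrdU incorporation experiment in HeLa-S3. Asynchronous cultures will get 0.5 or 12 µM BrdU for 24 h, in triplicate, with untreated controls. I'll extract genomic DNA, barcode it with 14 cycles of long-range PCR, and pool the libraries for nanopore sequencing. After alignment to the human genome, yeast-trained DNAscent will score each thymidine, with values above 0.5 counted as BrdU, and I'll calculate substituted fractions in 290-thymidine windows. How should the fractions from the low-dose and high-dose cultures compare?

Nanopore detection of BrdU depends on the analogue being physically present in the strand passing through the pore. Your cells will incorporate it over 24 h, roughly one cell cycle, and the extracted DNA should be more heavily substituted at 12 µM than at 0.5 µM. During PCR, however, the polymerase reads BrdU as thymidine and builds every new strand with ordinary dTTP. Fourteen cycles give up to about 16,000-fold amplification, and even at a few hundredfold, the original strands would be under 1% of the material. The barcoded molecules you sequence will be almost entirely BrdU-free copies.

DNAscent will still score some thymidines above 0.5, but these will be false positives at the rate seen in your untreated controls. To preserve the dose difference, use PCR-free native barcoding by ligation and sequence the genomic DNA directly.

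As planned, the low-dose and high-dose fractions will be indistinguishable from each other and from the untreated background.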